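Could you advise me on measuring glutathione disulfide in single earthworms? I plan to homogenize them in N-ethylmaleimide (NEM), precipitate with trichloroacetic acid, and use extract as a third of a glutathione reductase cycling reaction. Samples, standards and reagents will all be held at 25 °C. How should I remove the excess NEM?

The assay is famously sensitive to temperature, but your common 25 °C takes care of that. I would think harder about how much processed sample enters the reaction. Anything accompanying a target can muffle its detection, just as negatively charged surfactants in seawater extracts hide positively charged ones from a dye test.

Your extract will carry traces of whichever solvent removes the NEM. With blood, the customary dichloromethane halves the cycling rate, probably by dissolving in the aqueous layer and inhibiting the reductase. I suspect that your weakest samples could likewise sink towards the blank.

Chloroform and ethyl acetate are worse, so start with 1-octanol, which keeps about 95% of the rate in the blood method. Extract three times with five volumes, discarding the upper layer each time, and skip evaporation. Process standards alongside, and spike a worm extract with glutathione disulfide. You should recover nearly all of it before trusting the method.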